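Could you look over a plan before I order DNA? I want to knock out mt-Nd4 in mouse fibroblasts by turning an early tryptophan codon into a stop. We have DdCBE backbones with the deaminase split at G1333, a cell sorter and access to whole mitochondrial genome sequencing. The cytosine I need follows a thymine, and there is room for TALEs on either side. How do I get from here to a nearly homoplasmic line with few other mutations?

Put G1333-C on the TALE that recognizes the light strand, and G1333-N on the one that recognizes the heavy strand. The C-terminal half belongs on the TALE recognizing the strand opposite the target cytosine. Orientation influences which strand is edited, so assigning the halves arbitrarily can make a good site look poor.

1. Check the strand on your map. The light strand carries the Nd4 coding sequence, and a tryptophan stop requires editing the noncoding strand, so your cytosine is on the heavy strand.

2. Design two TALEs per side, giving spacers of 14–20 base pairs with the target near the centre and few other editable cytosines.

3. Build each monomer, from its N terminus, as mitochondrial targeting signal, TALE, deaminase half and uracil glycosylase inhibitor.

4. Transfect one pair and its reciprocal, and sequence sorted cells after a week. The rule is a strong default, but its support comes from one mouse cell line, so measure the advantage at your site.

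5. Compare all four TALE pairings in the better orientation by sequencing the whole mitochondrial genome. Penalize off-target sites above 5% heteroplasmy.

6. Divide the mean cytosine-to-thymine frequency at non-target positions by that in untreated cells. With strong expression, expect several times background or more, especially from your most active pair.

7. If the ratio is high, lower expression. Insert a hammerhead ribozyme between the stop codon and polyadenylation signal, join the monomers with T2A, or do both. Either should bring you close to background, and both can reach it. A plasmid carrying both halves may need the inhibitor DddIA expressed in the bacteria during cloning.

8. Recheck on-target editing, which may also fall, and then repeat the treatment. A good pair can edit roughly half the genomes in one round, so allow about four rounds, and more if activity has dropped.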